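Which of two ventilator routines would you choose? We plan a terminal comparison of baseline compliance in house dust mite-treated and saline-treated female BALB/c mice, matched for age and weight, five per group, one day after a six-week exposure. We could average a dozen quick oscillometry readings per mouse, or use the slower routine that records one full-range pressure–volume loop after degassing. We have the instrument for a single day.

Body size often confounds compliance comparisons, but you have matched for it.

The real choice is between sampling one small region many times and covering the whole range once. Repetition reduces noise, but it cannot enlarge a difference that is barely expressed in the region sampled, and it does nothing about variation between individuals.

Your dozen readings would all be small oscillations about one pressure, where mite-exposed lungs are only about 3% less compliant than controls. You would get very repeatable, overlapping values, and be tempted to call the lungs mechanically healthy. A partial loop is no useful compromise, since it shows about 6% even when taken to 40 cmH₂O.

Take the second routine. From degassed lungs the deficit is about 35%, probably more visible because every lung begins with the same air volume, and three or four mice per group give roughly 80% power. With the animal deeply anesthetized, allow about five minutes of pure oxygen followed by five of airway occlusion. Ramp slowly up to 40 cmH₂O and down to −10, then fit the same deflation window, around 3–7 cmH₂O, in every mouse. Because you get one loop each, watch for leaks and incomplete degassing. As a check, total lung capacity should be about a quarter lower after exposure. If you also want oscillometry, record it beforehand, and don't describe a null there as normal compliance.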